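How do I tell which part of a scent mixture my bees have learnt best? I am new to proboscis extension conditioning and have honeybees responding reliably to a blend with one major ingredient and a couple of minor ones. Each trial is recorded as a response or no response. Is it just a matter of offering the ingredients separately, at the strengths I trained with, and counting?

That can hide real differences, because a strong odour can elicit extension even when it is only weakly remembered. Also offer every ingredient at one shared dilution, about ten times weaker than your most dilute training ingredient. For training at 1:10 and 1:100, that means 1:1000. Give these tests first, unrewarded, and see which ingredient still recruits about as many responders as the mixture. Make sure other bees can learn and distinguish the ingredients at that level. The factor of ten has not been widely tested, so try it on your own setup first.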